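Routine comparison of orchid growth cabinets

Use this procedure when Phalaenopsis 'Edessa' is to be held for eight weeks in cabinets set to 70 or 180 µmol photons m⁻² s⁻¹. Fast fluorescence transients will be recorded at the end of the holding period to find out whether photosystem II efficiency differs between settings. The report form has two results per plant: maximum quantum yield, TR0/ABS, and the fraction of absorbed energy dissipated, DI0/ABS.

Comparisons across growth light need a second analysis when they use fluxes per reaction centre. Those fluxes are multiplied by 1 + C to allow for connectivity between photosystem II units, and because the estimate is larger in low-light 'Edessa', conclusions can change. Both results on this form are ratios of fluxes from one trace. The factor cancels, so the standard calculation applies.

1. **Select a young, fully expanded leaf on each well-watered plant.** Ageing and wilting can affect fluorescence independently of the cabinet setting.

2. **Close a leaf clip over it for 30 minutes.** Darkness lets reaction centres reopen and rapidly reversible quenching relax.

3. **Record a one-second saturating pulse, using fixed settings and a fixed time of day.** Consistency keeps instrument effects and daily rhythms out of the comparison.

4. **Inspect the curve.** Stray light or an overloaded detector distorts its endpoints. Replace a faulty reading with one from another darkened patch.

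5. **Calculate TR0/ABS = (Fm − F0)/Fm.** Here F0 is the starting fluorescence and Fm is the peak. This is the familiar Fv/Fm. Define F0 the same way for every plant so that values are comparable.

6. **Calculate DI0/ABS = F0/Fm.** The two entries must add up to one, which helps to catch copying errors.

7. **Test TR0/ABS between settings, with cabinets or independent runs as replicates.** Plants in one cabinet share an environment. A separate test of DI0/ABS adds nothing, because it carries the same information.

8. **Record the means and the confidence interval for their difference.** Readers need the size of an effect to judge whether it matters.

Enter the standard values on the form, and interpret a clear difference as a difference in maximum photosystem II efficiency, with no connectivity correction.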